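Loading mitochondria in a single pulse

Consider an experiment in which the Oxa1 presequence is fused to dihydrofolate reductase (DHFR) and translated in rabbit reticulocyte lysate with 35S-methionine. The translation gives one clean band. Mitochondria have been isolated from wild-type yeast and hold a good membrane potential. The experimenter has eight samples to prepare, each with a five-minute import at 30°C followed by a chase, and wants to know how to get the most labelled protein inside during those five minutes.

Most people would first precipitate the precursor with ammonium sulfate and dissolve it in 8 M urea, reasoning that unfolded DHFR enters faster. With a strong presequence, this can lower import. The Oxa1 presequence binds TOMM34, a co-chaperone in the lysate that suppresses aggregation and promotes import, partly through the receptor Tom70. The treatment probably strips away this help. The most important measure is therefore to deliver the precursor in its own lysate.

1. Leave the translation undiluted and untreated. Diluted 100-fold without mitochondria, Oxa1-DHFR can aggregate within ten minutes at 30°C.
2. Warm about 50 µg of mitochondria per sample, with Tom70 intact, for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH.
3. Add the lysate last and mix at once. Begin at 1% by volume, then titrate lysate and mitochondria until the imported signal plateaus.
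4. After five minutes, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. To measure uptake, digest external protein with 100 µg/ml proteinase K for 30 minutes on ice. Stop the protease, reisolate the mitochondria and run a gel. Include a sample without membrane potential, because folded DHFR can survive digestion outside.
6. Calculate efficiency as (protected mature signal ÷ total input precursor signal) × (methionines in precursor ÷ methionines in mature protein).

The evidence on denaturation covers few substrates and does not separate precipitation from urea. Confirm the choice by importing untreated and denatured portions of one translation under your pulse conditions. Select by absolute protected signal, which also counts precipitation losses.

If uptake is poor, spin diluted precursor without mitochondria at 30,000g for 15 minutes and look for pelleted aggregates. Where predilution is unavoidable, include purified TOMM34 at 3 mg/ml, for which serum albumin is no substitute. Reserve urea for weak presequences, purified precursors and experiments that must bypass unfolding.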